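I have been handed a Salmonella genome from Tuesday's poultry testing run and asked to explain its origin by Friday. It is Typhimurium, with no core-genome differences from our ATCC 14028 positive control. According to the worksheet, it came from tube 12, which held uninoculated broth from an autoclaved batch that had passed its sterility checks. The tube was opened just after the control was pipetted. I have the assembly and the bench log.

Descendants of ATCC 14028 live outside laboratories and can have the same core genome as our stock. If this had grown from chicken or from a patient, I could not call it contamination on the match alone, and I would need handling records, accessory genes and exposure information.

But tube 12 held only sterile broth, so there was no specimen in which a field strain could have been a true finding. This is contamination, most likely from the control pipetted just beforehand. I will log it, clean the bench and pipettes, and repeat the affected run.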